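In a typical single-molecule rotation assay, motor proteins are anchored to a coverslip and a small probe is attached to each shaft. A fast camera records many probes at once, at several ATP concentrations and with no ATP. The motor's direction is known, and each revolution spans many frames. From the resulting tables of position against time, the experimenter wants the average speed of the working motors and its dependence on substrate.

Use the directional power spectrum both to decide which probes rotate and to find their speeds. The reason follows from writing a centered position as

z(t) = x + iy = r·exp(2πiνt) + n(t),

where r is orbit radius, ν is speed and n is noise.

When r is comparable to n, a working motor draws a blob. Demanding a circle can therefore reject most rotors, and the survivors can be slower. Extra drag on wide orbits might explain this, although that is unproven. Vmax can be low by something like a fifth with an ordinary Km and an excellent fit. Nor can the angle of z rescue blobs, because noise carries it across the origin and turns go missing.

Fourier transformation avoids both problems. The rotating term concentrates at one signed frequency, whereas nonrotational noise divides evenly between signs on average. Forward power F(f) minus reverse power R(f) thus leaves a peak at ν. This leads to the procedure.

1. Track all probes, controls included. Remove pairs, recognized by brightness or orbit radius, and tracks that hop between probes.
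2. Compute each two-sided spectrum and the score S = sum(F − R)/sum(F + R). Sum up to half the frame rate, starting from the lower of 10 Hz and 5% of the typical speed.
3. Where a probe pauses, fit a robust piecewise trend to its angle and retain the longest stretch above one-third of its maximum speed.
4. Fit a Gaussian to that stretch's F − R. Its center estimates ν.
5. Initially require S ≥ 0.15 overall, S ≥ 0.2 while spinning, and a Gaussian holding at least 80% of the difference spectrum's area.
6. Plot S against apparent angular speed. Symmetric noise implies controls balanced around zero, with ATP adding one tail. Tighten thresholds until almost no controls pass, and mirror them to estimate false positives.
7. Average accepted speeds at each concentration and fit Michaelis-Menten kinetics.

Finally, test the estimator by comparing angular and spectral speeds on clean probes, those with at most 2% of points within one-third of the fitted radius. Test selection by comparing their spectral speeds with those of the other rotors.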